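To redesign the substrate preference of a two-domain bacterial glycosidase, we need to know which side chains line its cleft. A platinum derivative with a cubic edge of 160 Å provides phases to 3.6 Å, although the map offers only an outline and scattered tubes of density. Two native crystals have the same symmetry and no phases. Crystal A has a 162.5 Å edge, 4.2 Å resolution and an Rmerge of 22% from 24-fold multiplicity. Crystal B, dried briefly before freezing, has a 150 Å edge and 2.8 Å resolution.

Side chains require phases for B, and the route follows from what each crystal measures.

Amplitudes sample the molecular transform on the reciprocal lattice. An identical cell repeats the samples and adds little. A fractional change ε shifts index h by about εh, so A's 1.6% change moves a reflection with h = 35 by about half a spacing. That is new information.

Cross-crystal averaging uses it by requiring one rigid operator to map the masked density between crystals. A domain displaced by δ beyond that mapping acquires phase errors of up to 360° × δ/d at resolution d. At 4 Å, a 2 Å shift can reverse its contribution. B has lost about 18% of its volume, so larger movements are plausible, and the present map cannot define separate domain operators. Matching conformation therefore takes priority over resolution, which gives this procedure.

1. Rank by cell difference and choose A.

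2. Check its outer-shell I/σ. Repeated measurement improves the mean, so use Rpim ≈ Rmerge/√(multiplicity − 1), here 4.6%.

3. Density-modify the derivative map, fit provisional helices and enclose them in a mask.

4. Average in DMMULTI with A's consistently indexed amplitudes and sigmas. Preserve the molecule's orientation and position relative to the symmetry axes, and refine that near-identity operator.

5. Use any new connectivity and secondary structure to assign domains and dock homologues approximately. One domain may remain poor, and side chains are unlikely.

6. Use each domain's averaged density as its own molecular-replacement model against B. Independent placement absorbs δ, and density avoids coordinate errors. A failed search may indicate another hinge.

7. Test marginal top hits, around Z = 6, by whether they adjoin the secure domain. Combine the solutions for phasing, build if both domains are interpretable, and confirm with Rfree before reading off the cleft residues.

Practical evidence for this order is sparse, and no percentage is a cutoff. Comparing maps averaged with A and with B tests the choice.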